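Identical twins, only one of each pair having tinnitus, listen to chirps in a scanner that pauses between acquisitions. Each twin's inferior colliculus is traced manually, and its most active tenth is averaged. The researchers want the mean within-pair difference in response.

Very few voxels survive selection, and the tracing decides which can compete. Write measured amplitude as true amplitude plus bias b(group, outline, selection). The expected twin difference is then

D = true difference + b(tinnitus) − b(unaffected).

Pairing cancels only shared bias, so an increase can vanish under a template with fixed voxels. Holding selection constant, D(traced) − D(template) removes the true difference, isolating the outline's unequal effect. Estimate this with a confidence interval, then vary selection separately. Limited evidence suggests that outlines matter most, without showing which is right. Claim an increase only if D stays similar across outlines.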